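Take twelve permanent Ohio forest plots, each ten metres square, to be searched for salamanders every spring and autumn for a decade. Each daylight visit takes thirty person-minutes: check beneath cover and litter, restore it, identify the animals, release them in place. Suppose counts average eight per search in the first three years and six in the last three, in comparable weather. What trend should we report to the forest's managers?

The obvious reading is that we are finding a quarter fewer salamanders than when we began. The midpoints of the two periods are seven years apart, so the fall from eight to six works out at roughly 4% a year.

Could we have caused that ourselves by turning logs, sifting litter and handling the animals? For that to happen, the effects of one search would have to last until the next and build up over the years. A disturbed salamander may retreat for hours or days, and a lifted log may take days or weeks to settle back onto damp soil, which could matter if we searched weekly. Our visits, however, are about six months apart and total one person-hour per plot each year. We replace the cover and release each animal where we found it, and months of rain and settling pass before we return. Any brief disturbance during the search itself is shared by early and late counts. Our searching is therefore a very unlikely cause of the drop.

The first reading holds. We should tell the managers that salamander counts on these plots fell by about 25% over the decade, from eight to six per search, under equal effort and comparable weather, and give a confidence interval from all ten years of counts, with the twelve plots as replicates.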